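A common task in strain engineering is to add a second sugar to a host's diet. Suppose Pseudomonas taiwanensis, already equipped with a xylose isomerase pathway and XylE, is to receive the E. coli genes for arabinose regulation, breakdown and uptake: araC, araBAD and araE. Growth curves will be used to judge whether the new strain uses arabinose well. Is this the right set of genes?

The uptake gene stands out, because this host already imports enough arabinose. Adding araE, even as one copy with its native promoter, causes prolonged lags that differ among clones, presumably through excess AraE production. With araCBAD alone, growth starts promptly.

As outcomes vary by laboratory, test both designs in the host at hand. Culture at least two clones of each in parallel at the intended arabinose concentration for up to a week, assessing lag separately from growth rate. Omit araE and its promoter unless this test shows an advantage.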